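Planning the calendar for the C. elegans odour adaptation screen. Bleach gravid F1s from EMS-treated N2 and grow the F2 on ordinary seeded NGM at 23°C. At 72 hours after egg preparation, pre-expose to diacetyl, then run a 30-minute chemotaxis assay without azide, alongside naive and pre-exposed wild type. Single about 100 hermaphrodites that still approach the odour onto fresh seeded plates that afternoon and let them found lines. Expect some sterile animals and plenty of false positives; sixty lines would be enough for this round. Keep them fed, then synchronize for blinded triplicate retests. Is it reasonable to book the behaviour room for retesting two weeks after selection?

At 23°C a generation takes about three days, so most F2 animals will be young adults at 72 hours, with much of their self-fertile brood still to come. Bleaching can cost some embryos, but that reduces the number screened without delaying the survivors' descendants. EMS leaves background mutations that cause sterility and slow growth, yet forty of the hundred founders can fail before the target of sixty is threatened.

Selection itself should do little to their fertility. Diacetyl at ordinary adaptation doses changes behaviour reversibly, and the retested animals will be generations removed from the exposure. Time off food during pre-exposure and the 30-minute assay briefly suppresses egg laying, which resumes on seeded plates that afternoon. Azide could have complicated recovery, but none is used. Picking may injure a few animals, which fits within the allowance for losses, and singled hermaphrodites need no mates.

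Their first progeny should be gravid around day three or four, and the next generation should supply plenty of adults by day seven or eight. Synchronizing on day eleven then gives adults on day fourteen. Even a line taking five days per generation can complete two by that synchronization, although it may reach assay age late. Starvation and crowding could alter both growth and odour responses, but the lines are being kept fed. False positives add work without lengthening the growth period, and the blinded triplicates are there to remove them.

Two weeks leaves enough time for recovery, expansion and synchronization, with a few days in hand for typical lines. Book the room as planned.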